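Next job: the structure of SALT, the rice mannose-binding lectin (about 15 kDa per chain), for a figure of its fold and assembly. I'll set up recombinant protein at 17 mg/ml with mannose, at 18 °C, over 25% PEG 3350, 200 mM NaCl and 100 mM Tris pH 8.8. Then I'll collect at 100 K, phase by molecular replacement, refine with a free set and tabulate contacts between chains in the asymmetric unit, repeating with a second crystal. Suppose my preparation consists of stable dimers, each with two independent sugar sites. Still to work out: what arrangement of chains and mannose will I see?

Consider what a SALT dimer goes through. It starts at about 1.1 mM in chains, and as the drop equilibrates it becomes more crowded, which favours staying associated. Moderate salt, PEG and pH 8.8 at 18 °C give a compact lectin little reason to unfold or separate. It therefore joins the crystal as a dimer and acquires new neighbours there.

Could those neighbours impose a misleading assembly? Lattice contacts would have to displace an interface that is already stable in solution, and they are usually small and weak by comparison, so that is unlikely. The asymmetric unit is only a bookkeeping choice, however, and could hold one chain or several. Generate symmetry mates when you tabulate contacts, and the real partner should stand out by its larger, well-packed interface.

Meanwhile, mannose is continually binding and leaving, since single sugars typically bind such lectins with roughly millimolar affinity. Tens of millimolar will keep the sites mostly filled. The vulnerable moment is harvesting, when a soak in sugar-free cryoprotectant could begin to empty them within seconds to minutes. Keeping mannose in that solution takes care of it, and once the crystal is at 100 K, exchange stops.

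You should see a dimer of two essentially identical chains related by an exact or approximate twofold axis, with one mannose per chain and so two per dimer. Each chain should have the jacalin-type β-prism fold, built from three four-stranded sheets. Its mannose will sit in a shallow pocket formed by loops at one end of the prism, separate from the partner's site. Most likely the asymmetric unit will contain that dimer, and the second crystal will show the same pairing. Confirm both sugars in omit maps and draw the two-chain, two-mannose assembly as your figure.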